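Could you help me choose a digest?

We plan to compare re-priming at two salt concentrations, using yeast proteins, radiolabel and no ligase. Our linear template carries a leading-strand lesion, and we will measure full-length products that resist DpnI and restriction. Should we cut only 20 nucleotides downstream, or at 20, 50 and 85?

**Reply**

You are naming a band by one behaviour, and anything sharing that behaviour gets added in. Blots of gasdermin D similarly overstate activation when two nearly equal fragments are measured together.

Here, some lagging-strand daughters survive the 20-nucleotide cut, for unknown reasons. Their contribution can vary with reaction conditions, so contamination could masquerade as a salt effect on restart.

Use the staggered sites. They remove nearly all these daughters, while re-priming gaps can exceed 85 nucleotides, though you will lose shorter ones. A distant cut won't verify the survivors, since contaminants are duplex there too. At each salt concentration, run a denaturing second dimension and require stalled and restart strands without Okazaki fragments.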